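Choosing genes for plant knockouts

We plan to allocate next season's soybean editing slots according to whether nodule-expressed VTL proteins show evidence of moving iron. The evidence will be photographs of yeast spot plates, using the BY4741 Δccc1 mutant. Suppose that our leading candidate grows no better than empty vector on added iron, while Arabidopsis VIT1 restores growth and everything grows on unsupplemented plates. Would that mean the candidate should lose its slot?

The host is BY4741, which makes this negative inconclusive. Medicago VTL4 and VTL8 also fail there, although both partially rescue Δccc1 in the W303 derivative DY150. A soybean relative could be missed in the same way.

1. Obtain DY150 Δccc1 before ranking the gene, because the background can decide whether any activity appears.
2. Put the candidate in pYES2 into both mutants. Include empty vector, VIT1, vector-carrying wild types and, if obtainable, VTL4 or VTL8. A working VIT1 control does not guarantee that a VTL would register.
3. Spot fivefold dilutions side by side on synthetic galactose medium without uracil. Cover FeSO4 from zero through 5 mM and higher, since one dose might miss a weak effect.
4. Judge growth against each empty-vector mutant, as rescue may be only partial. Rescue confined to DY150 points to the background and supports keeping the gene.
5. If a known VTL rescues a strain and the candidate does not, examine expression and localisation, since absent or misplaced protein can also give a negative.

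Hold the editing slot until the DY150 plates have been read.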